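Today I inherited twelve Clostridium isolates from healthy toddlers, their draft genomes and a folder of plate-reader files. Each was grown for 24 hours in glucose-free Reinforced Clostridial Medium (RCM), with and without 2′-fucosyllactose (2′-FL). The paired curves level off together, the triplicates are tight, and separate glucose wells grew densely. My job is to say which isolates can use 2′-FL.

I am tempted to write twelve negatives, but every well shared one base. Clostridia that look negative in RCM can consume 2′-FL in yeast-Casitone medium. Triplicates would simply repeat that bias, and growth on glucose needs no fucosidase. For now I will write "undetermined".

The genomes come first. Is there an intact GH95 fucosidase, and does it have a signal peptide or an accompanying fucosyllactose transporter, binding protein included? Either would make me suspect the broth. An intracellular enzyme without uptake would not.

Next I will run both media for 48 hours with 1% 2′-FL, each with no-sugar, glucose, uninoculated and known-user controls. Within each medium I will subtract the no-sugar curve area from the 2′-FL area. Even flat cultures get thin-layer chromatography against 2′-FL, lactose and fucose, plus acetate and butyrate measurements.

Sugar loss with extra growth or acid in either medium earns "user". Intact sugar in both, while the known user consumes it, earns "use not detected". The effect is documented only in C. perfringens, so I cannot promise any positives.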